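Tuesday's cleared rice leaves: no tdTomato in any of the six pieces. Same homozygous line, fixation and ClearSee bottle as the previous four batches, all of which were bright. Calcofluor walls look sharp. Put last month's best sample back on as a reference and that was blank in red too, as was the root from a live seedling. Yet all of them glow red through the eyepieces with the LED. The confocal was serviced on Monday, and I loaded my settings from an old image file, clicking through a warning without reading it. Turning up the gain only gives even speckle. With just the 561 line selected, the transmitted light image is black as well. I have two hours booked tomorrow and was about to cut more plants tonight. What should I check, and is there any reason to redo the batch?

There's no reason to redo the batch, so don't cut more plants. Your samples glow under the LED, and the black transmitted image says that 561 light isn't reaching them.

Most likely the laser was left off or disabled after the service, and the warning was telling you so. Check its key and software switch, let it warm up, and set the line to a few percent. Next, the old settings may no longer match the hardware configuration. Reload the file and read the warning, then build a fresh track with the 561 beam splitter and detection at about 570 to 620 nm.

Test with your bright reference and the transmitted detector, first at 488 or 405, then at 561. If only 561 stays black in a fresh track, suspect the laser, its shutter or its fibre coupling, which is a job for the engineer. Message the facility manager tonight with the warning and your transmitted light result, since they may be able to fix it before your slot.

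If 561 is still dead tomorrow, use 514, or 488 with more power. Both excite tdTomato well enough to see where it is, though intensities won't be comparable with earlier batches. Meanwhile, the leaves will keep for weeks in ClearSee in the dark.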